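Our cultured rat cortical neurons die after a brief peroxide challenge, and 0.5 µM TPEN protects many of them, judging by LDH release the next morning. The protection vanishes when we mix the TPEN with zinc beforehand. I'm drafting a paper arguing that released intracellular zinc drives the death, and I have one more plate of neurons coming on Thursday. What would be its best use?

Use Thursday's plate to ask whether removing copper protects them. Oxygenated cultures can lose tightly buffered Cu(I) to TPEN, which retains it as Cu(II). Premixing with zinc disables this capture as well, so losing protection doesn't identify zinc.

Compare vehicle and TPEN with membrane-permeant, Cu(I)-selective PSP-2, both free and preloaded with equimolar Cu(I). Include several doses and unchallenged wells to check toxicity. Protection by free PSP-2 that loading abolishes implicates copper, without excluding zinc. No protection, despite measured copper depletion, makes zinc more plausible and worth confirming by imaging.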